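A hasty reader of wheat reflectance data would conclude that a leaf is wetter underneath. Some infrared water indices do read higher on the lower face, yet the leaf has only one bulk water content. Tissue structure or composition probably affects the same wavelengths.

Disease genes can likewise seem unusually connected in interaction networks when compared with random genes. They concentrate in biological functions that have distinctive connections anyway, so controls with the same mix of functions usually narrow the gap. In both cases, an incidental property leaks into the measurement.

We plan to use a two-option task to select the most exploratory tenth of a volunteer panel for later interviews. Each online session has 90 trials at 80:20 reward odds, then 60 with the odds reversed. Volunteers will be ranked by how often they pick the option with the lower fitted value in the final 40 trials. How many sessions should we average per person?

Before counting sessions, identify what would be averaged.

| Case | Intended property | Other contributor |
|---|---|---|
| Leaf | Water | Probably structure or composition |
| Network | Disease-specific connections | Gene function |
| Task | Exploration | Habit |

Repetition reduces noise but preserves a consistent bias. More sessions could simply make you better at recruiting creatures of habit.

After reversal, the lower-valued option is usually the former favourite. Fitted values switch quickly, while the tendency to repeat can persist for dozens of trials, well into your scoring window. You cannot hold habit fixed as you would a leaf face, so change what you score:

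- Rank people on lower-value choices before reversal, after learning plateaus.
- Simulate volunteers differing only in habit, then only in randomness, on your schedule, and check that the ranking mainly follows randomness.
- Only then add simulated sessions until the top tenth is acceptably stable, and book that number.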